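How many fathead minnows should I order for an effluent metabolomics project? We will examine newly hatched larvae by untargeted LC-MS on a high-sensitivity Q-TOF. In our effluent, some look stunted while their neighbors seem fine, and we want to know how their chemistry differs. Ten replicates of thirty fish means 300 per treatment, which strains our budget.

You may need only about sixteen per treatment. Thirty to a tube would erase the contrast between stunted and healthy fish, possibly without adding coverage. With zebrafish, a lone larva can match ten in features that survive quality filtering. Not every lab finds this, and minnows may differ, so check filtered counts and key metabolites from one, two and ten before placing the full order. If one suffices, record each animal's appearance, extract it alone in 500 µL of 80% isopropanol, and analyze 8–12 per treatment. Combine spare controls solely as a technical reference.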